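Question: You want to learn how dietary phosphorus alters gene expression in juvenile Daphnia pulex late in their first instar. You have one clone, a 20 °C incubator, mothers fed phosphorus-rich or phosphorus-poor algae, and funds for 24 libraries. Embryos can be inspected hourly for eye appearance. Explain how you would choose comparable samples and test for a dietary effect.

Model answer: The sampling window lies on a steep part of a biological cycle, and the treatment might alter the pace of that cycle. Under those conditions, matching by time can leave groups at different points, so every gene that follows the cycle becomes a potential false hit.

The cycle here is molting. If offspring of poorly supplied mothers run late, genes rising toward the molt will seem to be turned down by phosphorus shortage, and falling genes turned up. Whether this diet causes a lag has to be measured.

Broods sharing an exact age and instar can still belong to different molt sub-stages, unequally represented among treatments, and the difference can exceed a response such as that to predator cue. I would therefore use eye appearance only to schedule collection. I would sequence twelve broods per diet separately, with similar sibling numbers, expecting matching to cost some.

I would define sub-stages by displaying the premolt markers kkv and nvd1 on a principal component plot of roughly 500 highly variable genes, then compare diets within sub-stages where both are replicated. The first principal component of the markers' variance-stabilized counts would score remaining phase. After confirming that scores overlap between diets, I would test `~ phase + diet` against `~ phase`, reporting exclusions and fold changes before and after adjustment.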